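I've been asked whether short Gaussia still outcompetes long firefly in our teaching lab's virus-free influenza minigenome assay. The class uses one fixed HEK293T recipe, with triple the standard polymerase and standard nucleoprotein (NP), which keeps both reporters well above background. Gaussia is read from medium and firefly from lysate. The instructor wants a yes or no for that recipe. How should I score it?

Crosstalk needn't trouble me, because the enzymes are read separately with different substrates.

The usual score is a ratio whose reference wells share the treatment. If a treatment drags the reference down, an improved ratio can pass for improved output. Extra polymerase without NP can do this, probably through NP shortage, and firefly rescue has been seen only with both raised. Our recipe may well be costing us light.

But that misleads only someone who compares recipes and infers a gain in expression. I'm asking what the reporters do to each other within one recipe, and whatever each yields alone in that recipe is the right reference.

So I'll run replicate wells of each reporter alone and both together, then divide the mixed firefly/Gaussia ratio by the single-reporter ratio. A value reliably below one means yes.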